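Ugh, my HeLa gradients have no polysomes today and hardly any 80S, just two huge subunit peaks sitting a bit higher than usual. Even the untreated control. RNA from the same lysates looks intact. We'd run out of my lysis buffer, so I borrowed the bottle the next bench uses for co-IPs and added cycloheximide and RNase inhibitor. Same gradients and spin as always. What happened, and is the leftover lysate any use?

My best bet is that the co-IP buffer contains EDTA. Stripping magnesium splits ribosomes and partly unfolds the subunits, so they sediment more slowly while the RNA stays intact. Cycloheximide can't prevent that.

Reading the recipe is the quickest test. Look for these, in order:

1. EDTA, typically 1 to 5 mM, would explain everything, including the shifted peaks.
2. Missing magnesium can do much the same even without a chelator.
3. High salt, around 500 mM, promotes dissociation, particularly when magnesium is low, but is less likely to erase polysomes alone.

The fix for all three is fresh buffer. Use 20 mM Tris pH 7.5, 100 to 150 mM KCl, 5 to 10 mM MgCl2 and 1% Triton X-100, adding 1 mM DTT, 100 µg/mL cycloheximide, RNase inhibitor and EDTA-free protease inhibitors on the day. Lyse on ice for 10 minutes and clear in the cold.

Before repeating the experiment, lyse one untreated plate in each buffer and run them side by side. If both look bad, remake the sucrose solutions, since leaving magnesium out of those could give a similar trace.

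The leftover lysate is no good for polysome profiles. Adding magnesium back may let some subunits reassociate, but it won't put them back where they were on their mRNAs. It is still useful for total RNA, RT-qPCR and westerns, so aliquot it and store it at minus 80 °C. If the buffer contained phosphatase inhibitors, blots for phosphorylated eIF2α and 4E-BP1 could still tell you whether your treatment affected translation signalling.

Seed new cells today, aiming for 70 to 80% confluence at harvest. If you're ever caught without buffer again, wash the cells in cold PBS with cycloheximide and snap freeze the pellets until you can make more.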